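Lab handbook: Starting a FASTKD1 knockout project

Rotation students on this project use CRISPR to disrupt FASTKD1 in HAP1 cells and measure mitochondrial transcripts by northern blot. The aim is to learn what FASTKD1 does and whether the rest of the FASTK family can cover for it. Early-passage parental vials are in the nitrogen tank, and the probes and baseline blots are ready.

1. Before ordering guides, measure all six members in our stock by RT-PCR and immunoblot. HAP1 can lack FASTKD2, and extra clones or rescue would never show this. Experience varies between labs, so only our own cells can answer it.

2. Include expressing controls, such as 143B for FASTKD2, and blot lysate and enriched mitochondria with a mitochondrial loading control. Otherwise, a blank lane could mean assay failure.

3. Change lines if the target is missing, because deleting a silent gene makes it look dispensable.

4. Report any missing paralog, since your knockout will lack two members. Restore it in both parent and knockout. A shrinking knockout effect supports compensation.

5. Reblot the family, MRPP1 and ELAC2 in clones and rescues. Editing can move other proteins up or down, and rescue should reverse that.

6. Compare precursors and mature RNA for each transcript in single and double knockouts, because relatives can cooperate or conflict.

7. Assay translation before claiming lost function, because scarce mRNA can still yield normal synthesis.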